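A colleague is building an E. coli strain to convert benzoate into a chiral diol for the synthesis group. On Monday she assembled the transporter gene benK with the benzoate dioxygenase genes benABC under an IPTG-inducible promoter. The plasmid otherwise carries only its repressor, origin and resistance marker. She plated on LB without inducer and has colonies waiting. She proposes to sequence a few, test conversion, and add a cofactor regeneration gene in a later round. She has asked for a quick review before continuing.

Building the small uptake module first is standard practice, and its weakness is the assumption that nothing happens without inducer or added substrate. When a transporter is paired with a CoA ligase or CoA-transferase, leaky expression and trace acids from yeast extract can apparently trap CoA in a thioester the host cannot use. Such a module may become clonable only when a consuming enzyme is included.

Her enzyme, however, is a dioxygenase. It oxidizes free benzoate using oxygen and NADH and makes no CoA thioester. Nothing else on the plasmid activates benzoate, so this route to CoA trapping is absent, and a thioester-consuming enzyme would have nothing to do.

She should go ahead as proposed. She can pick a few colonies from the LB plates, verify the whole insert, and induce a correct clone with benzoate present, measuring diol formation against an empty-vector control. The regeneration gene can wait for the next round. If the first colonies are wrong, the usual checks of fragment quality, junction design and vector background are the place to start.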